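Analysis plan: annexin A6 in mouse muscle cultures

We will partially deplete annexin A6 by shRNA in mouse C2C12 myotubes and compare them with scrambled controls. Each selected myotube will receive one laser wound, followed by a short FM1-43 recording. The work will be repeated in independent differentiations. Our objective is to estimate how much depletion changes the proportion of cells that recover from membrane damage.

**Rationale.** A tally of unmistakable dye failures could underestimate the effect. In one immortalized human line, partial knockdown leaves roughly half the traces unreadable, while most wounded cells, unlike controls, detach within an hour. Findings are mixed across laboratories, and mouse cells may differ, so our first differentiation will test for this pattern.

**Outcomes.** Targets and unwounded neighbors in both arms will be mapped on gridded glass. Controls with and without calcium will guide trace boundaries. Low plateaus will count as repaired, large sustained rises as unrepaired, and the remainder as undetermined. One hour after wounding, we will score every mapped cell as present or absent and stain for viability.

**Comparison.** Within each differentiation, we will subtract the fraction of wounded controls lost from the fraction of wounded knockdowns lost. Absent cells will always remain in the denominator.

**Interpretation.** Loss could reflect poor adhesion or off-target effects. Before attributing it to repair, we will test whether unrepaired traces predict it and whether a second shRNA reproduces it.

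**Decision.** Cleanly separated traces will be analyzed alone. Attachment will be set aside if unwounded cells detach or dead cells persist. Otherwise, wound-dependent loss and viability will accompany all three dye categories.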